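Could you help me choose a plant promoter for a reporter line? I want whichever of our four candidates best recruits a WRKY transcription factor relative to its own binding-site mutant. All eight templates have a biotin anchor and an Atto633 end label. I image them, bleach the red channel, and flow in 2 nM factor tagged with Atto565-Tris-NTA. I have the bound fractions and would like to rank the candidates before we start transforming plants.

Postpone the ranking until you have measured dye-free templates. Your protein label reportedly associates with Atto633, which could inflate the mutant counts and compress your ratios. Even bleached Atto633 leaves material behind.

1. Reamplify all eight templates with a single NdeI site just inside the labeled primer, clear of the protein's footprint.
2. Record their locations, digest until spot loss plateaus, and wash thoroughly.
3. Supply the factor and calculate ratios using only locations that lost fluorescence.

How much this interaction matters is unestablished. Challenge digested and undigested mutants with labeled factor and with Tris-NTA dye alone to find out.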